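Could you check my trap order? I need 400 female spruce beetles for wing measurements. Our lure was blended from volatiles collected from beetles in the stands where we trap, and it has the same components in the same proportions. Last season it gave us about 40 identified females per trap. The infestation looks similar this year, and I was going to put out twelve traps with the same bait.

Go ahead with that bait. Lures need rethinking when their recipe differs from what the local population emits. That happens with the frontalin-based Atlantic lure, which catches several times fewer eastern spruce beetles than MCOL, seudenol and spruce terpenes. One then builds blends from local profiles and tests dropping the classic component. Yours was already copied from the beetles you are trapping, so that mismatch is absent.

The usual calculation applies: 400 females divided by 40 per trap gives ten traps. Twelve leaves a modest allowance for spills or a weaker flight.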